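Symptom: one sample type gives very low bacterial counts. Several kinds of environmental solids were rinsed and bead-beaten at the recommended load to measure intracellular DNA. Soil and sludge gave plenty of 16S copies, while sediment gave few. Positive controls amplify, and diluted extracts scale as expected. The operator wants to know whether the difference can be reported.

Reporting low biomass now could mistake extraction loss for biology. Even at normal loads, particles in the bead tube can cost more DNA than their attached cells supply, possibly through adsorption or shielding. Dilution checks cannot reveal that loss.

Diagnosis: Add about 10^7 cells each of distinguishable gram-positive and gram-negative strains to replicates of every matrix, and wait 15 minutes. Wash three times, spinning at 500×g for 10 minutes, then pellet the pooled supernatants at 10,000×g for 30 minutes, all at 4 °C. Using identical buffers, lyse the pellet alone, the solids alone and the two together. Measure a unique single-copy target for each strain by digital PCR.

Percent recovery = 100 × copies per µL of eluate × elution volume ÷ copies added.

Remedy: If adding solids lowers recovery, omit them or extract them separately. Sediment may need this, whereas soil, compost and sludge can benefit from their return. Sediment evidence is thin and laboratories disagree, so confirm your choice against native 16S yields as well.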